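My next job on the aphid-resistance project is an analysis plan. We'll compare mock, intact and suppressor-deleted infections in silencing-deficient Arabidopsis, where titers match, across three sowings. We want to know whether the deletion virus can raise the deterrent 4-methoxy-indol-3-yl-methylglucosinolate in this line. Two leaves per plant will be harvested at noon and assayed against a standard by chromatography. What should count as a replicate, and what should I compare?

The usual fear is that the deletion virus accumulates poorly, but here titers match. I do notice a deletion being tested in a compensating background, where a substitute process can preserve a result. An import signal added to a protein can similarly hide a deleted motif's role in partner association, possibly by binding in its place.

With these plants, that trap needs an endpoint shared by deterrence and toxicity. Aphid growth is one, since the host mutation can apparently swap those causes while weights stay low. But we're measuring the compound itself, and asking only whether it rises in this line. Harm to an insect can't stand in for a chromatographic peak, so feeding recordings and recovery tests aren't needed.

I'll proceed normally, averaging the two leaves, treating plants as replicates and sowings as blocks. I'll report each virus's effect on concentration relative to mock, with a confidence interval.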